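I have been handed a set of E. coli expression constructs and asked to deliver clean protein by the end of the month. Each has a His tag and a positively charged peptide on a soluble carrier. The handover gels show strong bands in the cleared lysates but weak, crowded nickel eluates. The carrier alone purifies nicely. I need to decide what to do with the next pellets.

My instinct is to add nuclease and get onto the column faster. But that assumes soluble protein will bind, and cationic fusions often don't, perhaps because the tag is masked. I should blot the flow-through and wash, where most of my product may be going.

The change worth trying comes before the spin. I'll bring the crude lysate to 0.2% sarkosyl with one part 2% stock to nine parts lysate, keep EDTA-free protease inhibitors present, and mix gently for 15–18 hours at room temperature. Then I'll clarify, filter, load, wash and elute toward 500 mM imidazole, with 0.2% sarkosyl in the elution buffer too. Dialysis will remove the detergent. I won't substitute polysorbate 80, since detergents aren't interchangeable.

The evidence is narrow, so half of my first lysate stays untreated. I'll compare total eluted protein times purity, and check clipping, aggregation and activity per mole. That won't separate the detergent's effect from the incubation's, but it will tell me which procedure to use.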